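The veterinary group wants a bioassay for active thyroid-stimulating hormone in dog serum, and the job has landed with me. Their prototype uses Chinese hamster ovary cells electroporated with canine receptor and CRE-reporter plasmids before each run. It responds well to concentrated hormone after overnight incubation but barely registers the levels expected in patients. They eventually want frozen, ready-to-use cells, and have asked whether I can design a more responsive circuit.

Before redesigning anything, I need to know how this circuit behaves with its receptor in the genome. Delivering both plasmids transiently can cost more than a hundredfold in apparent sensitivity, probably because individual cells end up with very different amounts. Adjusting the DNA in the cuvette would leave that scatter in place. Support for so large an effect is limited and may not carry over to a dog receptor in hamster cells, so I will keep the prototype as a comparator.

I will run a kill curve, introduce the receptor on a selectable transposon with transposase, and select for around ten days. The uncloned pool should reveal most of any improvement, even with the reporter added transiently. Both formats, plus receptor-free cells, will get vehicle and a triplicate hormone series spanning both plateaus for 24 hours. I will fit Hill curves and compare log EC50 over separate runs.

Patient-level concentrations in serum must also give graded signals more than three standard deviations above the vehicle mean. We need clones for banking anyway, so I will screen a few dozen. An amplifier is justified only if those also fall short.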